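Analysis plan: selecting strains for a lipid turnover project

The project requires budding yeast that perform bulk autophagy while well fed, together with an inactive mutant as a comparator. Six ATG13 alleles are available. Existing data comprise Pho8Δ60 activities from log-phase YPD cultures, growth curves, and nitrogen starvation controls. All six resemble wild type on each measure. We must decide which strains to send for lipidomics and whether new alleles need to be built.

Activated Pho8Δ60 is continually diluted by growth, leaving a signal above background of about flux × doubling time / ln 2. An active allele can therefore resemble wild type even at matched growth rates, and could become our "inactive" comparator. Starvation controls escape dilution and cannot exclude this.

Strain selection will therefore depend on arrested cultures. Triplicate log-phase cultures of every strain, preferably in synthetic medium, will be sampled at OD600 0.3 and split into untreated and 200 mM hydroxyurea portions. We will monitor OD and measure protein-normalized activity after four and eight hours at 30 °C. The primary contrast is each arrested mutant's increase minus that of arrested wild type.

- Alleles whose activity climbs while wild type stays flat will advance, provided Sch9 Thr737 remains phosphorylated and the signal requires Atg17 but not Atg19.
- Only alleles that remain flat after arrest may serve as comparators.
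- If wild type rises, selection will pause because drug stress confounds it.

New construction will await these results. Because support comes from a single allele, we will verify our choices by electron microscopy of untreated pep4Δ derivatives.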